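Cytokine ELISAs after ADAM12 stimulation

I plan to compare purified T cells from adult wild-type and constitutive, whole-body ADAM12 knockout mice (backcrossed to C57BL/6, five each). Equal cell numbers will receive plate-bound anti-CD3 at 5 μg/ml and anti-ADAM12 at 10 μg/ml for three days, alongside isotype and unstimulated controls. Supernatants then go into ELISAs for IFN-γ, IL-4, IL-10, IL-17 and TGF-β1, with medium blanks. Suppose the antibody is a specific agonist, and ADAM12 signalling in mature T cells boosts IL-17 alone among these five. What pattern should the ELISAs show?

IL-17 should rise with anti-ADAM12 in wild-type cultures, relative to anti-CD3 plus isotype, and should stay at its isotype level in knockout cultures. IFN-γ, IL-4, IL-10 and TGF-β1 should show no antibody-dependent change in either genotype.

Anti-CD3 activates both sets of cells, so expect clear IFN-γ production and more modest IL-4, IL-10 and IL-17, with unstimulated wells near background. TGF-β1 may sit close to the medium blank, because serum contributes it. The agonist then adds a signal only where ADAM12 is present, and by your assumption that signal affects only IL-17.

One might wonder whether lifelong deletion alters T-cell maturation and lowers IL-17 for that reason. That could shift the knockout's baseline, which your anti-CD3 plus isotype wells would reveal, but it would not change the predicted pattern. The wild-type increase is measured in normally developed cells from the same mouse, with and without acute stimulation, so knockout development cannot explain it. The knockout cells lack the antibody's target and will fail to respond however they matured.

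Subtract the medium blanks, calculate each mouse's antibody-versus-isotype change, and compare those changes between the two groups of five. You should find a genotype-by-antibody interaction for IL-17 alone.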